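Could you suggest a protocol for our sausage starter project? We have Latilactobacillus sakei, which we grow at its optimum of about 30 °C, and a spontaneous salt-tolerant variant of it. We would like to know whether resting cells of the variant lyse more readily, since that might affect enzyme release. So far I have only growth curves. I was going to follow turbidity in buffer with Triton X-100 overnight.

Give your strains a chance to lyse in warm buffer with no Triton. Detergent disrupts the membrane, so a variant with altered membrane properties could look just like its parent. Simply leaving it out at 30 °C may produce too little lysis to judge.

1. Harvest three or more independent cultures of each strain near OD600 0.6.
2. Wash in 50 mM potassium phosphate, pH 7.0, and resuspend to about 0.7.
3. Prepare a 30 °C plate and a 37 °C plate, each carrying every suspension with and without 0.05% Triton. Treat the plain wells at 37 °C as a main comparison.
4. Read every 15 minutes, continuing longer if turbidity hardly falls.
5. Subtract blanks and calculate percentage lysis as 100 × (1 − current OD/starting OD).

Look for a strain gap within each condition that exceeds the scatter between cultures, then repeat on another day. The support for this design comes from a single Lactococcus lineage, so 37 °C is a starting point to check in your species. Enzyme release in sausage would need its own test.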